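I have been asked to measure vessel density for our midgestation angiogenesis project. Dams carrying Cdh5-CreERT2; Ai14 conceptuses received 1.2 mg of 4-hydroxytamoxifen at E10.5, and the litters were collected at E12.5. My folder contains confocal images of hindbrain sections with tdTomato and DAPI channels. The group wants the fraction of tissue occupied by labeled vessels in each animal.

Can I take red walls to be endothelium? I couldn't in the placental labyrinth, where this pulse also labels sinusoidal trophoblast giant cells and MCT1-positive syncytiotrophoblast layer I, while sparing MCT4-positive layer II. Maternal blood spaces there acquire red borders and pass for fetal vessels.

These sections are hindbrain, which contains no trophoblast, so the ordinary reading holds. I'll threshold tdTomato, exclude free blood cells and isolated macrophages, and divide labeled vessel area by tissue area. Then I'll average the sections for each embryo.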